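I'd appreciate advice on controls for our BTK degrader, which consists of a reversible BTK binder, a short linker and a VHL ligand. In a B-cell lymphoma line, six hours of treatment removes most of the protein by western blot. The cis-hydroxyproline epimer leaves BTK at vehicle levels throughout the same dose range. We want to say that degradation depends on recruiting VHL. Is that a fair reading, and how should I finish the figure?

Yes, that is a fair reading. Epimers become hard to interpret when a molecule also recruits a second ligase, because greater accumulation can boost the surviving arm and hide the loss of VHL binding. Your compound has just one recruiter. Its epimer has no second arm to fall back on, and you are asking a yes-or-no question, so use it as the standard negative control.

1. Check the purity and concentration of both stocks. Pay attention to stereochemical purity, since a little parent in the epimer sample could cause degradation at high doses.

2. Run vehicle, parent and epimer side by side for six hours, keeping cell density and DMSO constant. Collect three independent experiments, counting any you already have that meet these conditions.

3. Quantify the bands within the detector's linear range. Divide BTK by the loading control, then express each value relative to vehicle on the same blot.

4. Fit the parent's dose response and report its maximal degradation and half-maximal concentration. If BTK rebounds at the highest doses, show those points but omit them from a simple sigmoidal fit.

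5. Plot the epimer on the same axes. Describe it as producing no detectable degradation up to the highest concentration tested, without fitting a potency to a flat line.

6. Add the customary mechanism panel, if you lack one, by pretreating with a proteasome inhibitor or a neddylation inhibitor. Each should preserve BTK. Include inhibitor-only lanes, and keep protein abundance as the readout, because both isomers may still inhibit BTK and affect growth.

With a reproducibly active parent and inactive epimer, you can write that BTK degradation requires a functional VHL ligand, supporting VHL-dependent degradation. You do not need to build knockout lines or measure intracellular exposure for that statement.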